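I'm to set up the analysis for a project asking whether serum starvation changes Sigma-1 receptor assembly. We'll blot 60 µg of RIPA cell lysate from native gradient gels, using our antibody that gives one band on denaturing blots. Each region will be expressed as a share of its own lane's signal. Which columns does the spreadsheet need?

Small pipetting differences don't trouble me, since within-lane shares largely cancel them. What does is that our evidence of identity comes from different conditions than our measurement. A tag can stop being exclusive when circumstances change. CD3 ordinarily identifies T cells, yet natural killer cells cultured with activated T cells can acquire it and get misclassified.

Our changed circumstance is the native gel. If the antibody sees something extra high in the lane, I'd overstate assembly and dilute any starvation effect.

Such a band is known at this load, though unexplained. It runs at the top, weakens with less lysate and stays in knockout cells, so it's probably non-specific despite our clean denaturing blots. My columns will be middle intensity O, lower intensity P, and the oligomer fraction O/(O+P), with the top left out of every sum. Before fixing the boxes, I'll request wild-type and knockout lanes at 25 and 60 µg, plus cells given the antagonist BD-1047 (2 µM, three hours). O and P should vanish in the knockout, and the drug should raise O at P's expense.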